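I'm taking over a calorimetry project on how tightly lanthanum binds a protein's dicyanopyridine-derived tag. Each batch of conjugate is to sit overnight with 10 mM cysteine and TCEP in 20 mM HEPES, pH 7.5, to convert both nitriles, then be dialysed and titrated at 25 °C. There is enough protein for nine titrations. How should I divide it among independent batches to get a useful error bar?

All my batches would share one assumption, that a night is long enough for a two-step reaction. If common conditions stop a preparation short, replicates reproduce the shortfall, and their agreement says nothing about what was made. Rates taken on trust from similar reactions are especially doubtful with charged reactants in a weak buffer.

That describes cysteine meeting this conjugate in dilute HEPES. At 10 mM it can be expected to convert neither nitrile overnight, and just one if 300 mM NaCl is included. Charge screening might explain the difference, whose size may vary with the protein. I would probably measure weak or absent binding nine times and attribute it to a chelator I had never made.

Three batches with three titrations each will do, provided that each gets both salt and concentrated cysteine. I'll use 50 µM protein, 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, at pH 7.5 and 25 °C for 30 minutes. A batch will go into dialysis, and count as a replicate, only when its mass is 335 Da above the unmodified protein.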